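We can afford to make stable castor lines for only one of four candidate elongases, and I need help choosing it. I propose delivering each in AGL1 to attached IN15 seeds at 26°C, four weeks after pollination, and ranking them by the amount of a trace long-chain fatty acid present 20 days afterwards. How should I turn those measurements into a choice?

Each measurement comes from a seed that survived injection, sampled at one moment. At four weeks, nearly all your seeds would abort before harvest, leaving little to rank. Inject at about 40 days, and budget for losing 60% within 20 days. The sampling moment matters too: with LfKCS under the glycinin promoter, a severalfold rise at five days can vanish by 20, and your candidates might do likewise. Harvest at 5, 10 and 20 days, confirm expression, and subtract age-matched empty-vector values. Count an early rise as activity, but favour the candidate whose effect persists.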